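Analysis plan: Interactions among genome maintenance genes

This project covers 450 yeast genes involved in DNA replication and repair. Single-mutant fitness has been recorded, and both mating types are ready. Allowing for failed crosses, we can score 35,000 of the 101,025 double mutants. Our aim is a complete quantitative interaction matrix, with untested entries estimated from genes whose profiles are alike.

Similarity between two genes can be estimated only from partners tested against both. Under random scattering, that number is about Nf² for N genes at coverage f, or 54 here. Such limited overlap probably makes neighbor choice unreliable when at least half the matrix is absent.

We will therefore cross a randomly drawn panel with every gene. After reserving 1,200 random outside pairs for validation, the largest affordable panel under the cost m(N − m) + m(m − 1)/2 has 82 members. It requires 33,497 scores and gives all genes a common set of partners.

Neighbors will be ordered by Euclidean distance, normalized for the number of shared partners. A linear regression will use 35 features per pair: five scores linking each gene to the other's nearest neighbors, and 25 linking the two neighborhoods, moving down the rankings past gaps.

Support for this design is inconsistent across laboratories. Before crossing, we will repeatedly mask a comparable dense map, if available, to 35% coverage under both designs. Final accuracy will be the correlation with validation scores excluded from all similarity and feature calculations.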